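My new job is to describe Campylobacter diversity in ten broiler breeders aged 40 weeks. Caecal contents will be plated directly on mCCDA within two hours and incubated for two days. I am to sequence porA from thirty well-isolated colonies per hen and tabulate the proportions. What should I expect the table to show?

The familiar worry is that enrichment broth lets one strain take over, but these samples never enter broth.

I am less comfortable with "well-isolated". It means that where and how something sits decides whether I collect it, and if kinds differ in that respect, my tally will drift toward the accessible kind. In red deer, nodules of one parasitic worm come away with the hide while another's mostly stay on the carcass, so inspecting hides alone conceals mixed infections.

My isolated colonies are the hide, and the confluent growth is the carcass. Types probably divide unevenly between them because they grow differently, though that explanation is unproven. I should expect too few types and an exaggerated leader, and I cannot predict which type it will be.

The known behaviour of this system is that a type dominating breeder picks may supply well under half of the direct reads. Even thirty identical colonies would not establish dominance or cap the other types, including those growing on that plate. Sixty would repeat the bias.

I will therefore freeze a portion of each mixed sample, and sweep each whole plate after picking. I will extract both, bead beating the caecal portion, dilute the DNA tenfold, amplify porA in triplicate and sequence deeply. The table will give abundance from direct reads and culturable types from sweeps.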